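It is easy to label a protein unanchored when it stays in water during a detergent extraction that collects lipid-anchored proteins. Yet aggregated proteins partly stay behind with their anchors attached, probably because the lipid faces inward. Generally, sorting molecules by one feature puts those that hide it among those that lack it.

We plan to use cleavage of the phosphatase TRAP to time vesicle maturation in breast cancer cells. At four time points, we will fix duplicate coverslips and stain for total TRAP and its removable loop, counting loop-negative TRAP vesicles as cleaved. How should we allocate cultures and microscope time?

This count also sorts by one feature, so concealment would bias every replicate alike.

- The loop matches the lipid anchor.
- A fold or partner matches the aggregate.
- "Cleaved" matches "unanchored", making maturation seem too advanced.

Such vesicles occur even in cells without detectable cleaved TRAP, and probably contain precursor with its loop hidden. Spend the first sessions, therefore, on control cells showing only precursor on a reducing blot. Stain and image them exactly like the experimental cells, with at least three independent cultures each. Book the time course if the mismatch is specific to cleavage and a vesicle blot agrees. Otherwise, attach no isoform to the counts.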